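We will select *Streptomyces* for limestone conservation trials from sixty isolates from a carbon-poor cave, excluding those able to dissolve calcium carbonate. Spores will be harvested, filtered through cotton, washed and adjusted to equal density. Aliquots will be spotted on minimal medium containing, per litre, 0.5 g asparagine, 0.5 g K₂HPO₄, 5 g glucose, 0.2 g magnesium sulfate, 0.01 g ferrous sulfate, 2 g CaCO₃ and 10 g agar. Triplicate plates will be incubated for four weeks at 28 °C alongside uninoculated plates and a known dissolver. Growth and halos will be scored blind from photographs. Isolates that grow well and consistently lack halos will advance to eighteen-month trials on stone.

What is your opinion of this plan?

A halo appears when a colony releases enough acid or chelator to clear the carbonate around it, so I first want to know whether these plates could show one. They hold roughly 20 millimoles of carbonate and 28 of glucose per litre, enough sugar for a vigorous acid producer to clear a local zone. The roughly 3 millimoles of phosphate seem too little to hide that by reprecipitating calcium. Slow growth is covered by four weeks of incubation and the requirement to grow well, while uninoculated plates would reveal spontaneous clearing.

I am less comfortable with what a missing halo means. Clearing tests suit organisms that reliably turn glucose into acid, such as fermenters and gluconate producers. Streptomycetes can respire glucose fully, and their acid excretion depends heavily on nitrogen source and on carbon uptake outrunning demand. Sugar therefore does not guarantee a halo. Could it even prevent one? These isolates come from a carbon-poor cave and are going onto carbon-poor stone, yet every test plate supplies 5 g of glucose per litre. Glucose represses many scavenging and secondary metabolic activities in *Streptomyces*. If some isolates attack carbonate mainly when short of carbon, they could grow vigorously here with that activity switched off, then resume it on limestone.

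Nothing in the controls would warn us. Good growth is compatible with repression, triplicates would repeat the same result, and the known dissolver shows only that one strain can clear this recipe. I cannot tell how many isolates behave this way, or by what mechanism, but they advance on a negative result and would never have been tested under the carbon shortage they will meet in use. Others may need sugar to make acid, so the glucose plates are still worth keeping.

I would make one change: spot the same suspensions in parallel on the identical minimal agar with glucose omitted, keeping 2 g of CaCO₃ per litre and the four-week incubation. Growth will probably be thinner there, and an isolate that fails to grow remains untested. Advance only those that grow without a halo on both media.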